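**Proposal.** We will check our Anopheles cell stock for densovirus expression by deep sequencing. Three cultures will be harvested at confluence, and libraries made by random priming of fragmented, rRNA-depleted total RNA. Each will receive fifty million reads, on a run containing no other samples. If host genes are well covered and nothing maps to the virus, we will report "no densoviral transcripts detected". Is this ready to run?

**Review.** The usual worry is stray viral reads from other projects' libraries, but nothing else shares this run.

I also considered whether a negative depends on some further biological event, since assays of that sort lose real cases. Rat impulsivity, for example, is undercounted when a premature movement registers only if carried through to the reward port. In mosquito cells, small RNA sequencing has this weakness: it sees what host silencing pathways process, and a stock persistently infected with densovirus can yield essentially no viral reads.

These libraries, however, are copied from total RNA. Viral transcripts enter them just as host transcripts do, whether or not any silencing pathway recognises them, and transcripts are what the report concerns. The additional requirement is absent. Go ahead with the three cultures and the proposed wording.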